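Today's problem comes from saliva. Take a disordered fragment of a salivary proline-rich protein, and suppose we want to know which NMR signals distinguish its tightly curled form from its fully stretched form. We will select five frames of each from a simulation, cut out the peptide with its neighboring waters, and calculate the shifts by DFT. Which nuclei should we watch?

Five frames per form, each with its own waters, is the detail that should catch your eye. At that sample size, the waters take away most of the contrast between forms. They also bring amide protons nearer to experiment, which makes them tempting. We suspect that the lost contrast comes from freezing a different solvent arrangement into every frame.

So begin with an empirical predictor such as PPM. It is faster than DFT and tells the forms apart better. For each nucleus, take the difference in means, divide by the pooled standard deviation, and ask whether it exceeds 3.29. Usually it won't, and you can't pick the exceptions by atom type, so score them all.

For nuclei the predictor misses, use DFT with just COSMO, setting the dielectric to 78.4. Not every lab sees the same loss, so choose a few residues beforehand and run the same frames with and without waters within 4 Å. Where good contrast survives, keep the waters. If it consistently fades, screen without them.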